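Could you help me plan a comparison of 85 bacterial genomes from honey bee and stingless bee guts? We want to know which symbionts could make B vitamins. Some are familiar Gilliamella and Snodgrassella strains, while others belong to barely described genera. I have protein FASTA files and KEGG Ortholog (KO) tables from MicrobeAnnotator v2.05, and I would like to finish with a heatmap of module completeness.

Your tables need cleaning before you plot them. Some KOfam profiles were built from too few sequences to have a bit score threshold, and your annotator counts any match to them. A meaningless alignment could therefore fill a vitamin pathway gap.

1. Start with the essential correction. Open the ko_list file from your run, find the KOs without numeric thresholds, and strike them from every genome, even where the source says KOfam.

2. If a vitamin module needs one, score that profile against its own source sequences and use the lowest score as your cutoff. Otherwise, shade the module as unassessed.

3. Obtain unfiltered search results, because strict thresholds will miss real enzymes, particularly in your unfamiliar genera. For each unassigned protein, gather hits having an e-value of 1e-5 or less and at least half the required bit score. Accept the KO only if it is unanimous.

4. Build the heatmap from each protein's accepted hit with the lowest e-value.

Recovered enzymes may use related substrates, so inspect domains and neighboring genes before calling any symbiont a vitamin provider.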